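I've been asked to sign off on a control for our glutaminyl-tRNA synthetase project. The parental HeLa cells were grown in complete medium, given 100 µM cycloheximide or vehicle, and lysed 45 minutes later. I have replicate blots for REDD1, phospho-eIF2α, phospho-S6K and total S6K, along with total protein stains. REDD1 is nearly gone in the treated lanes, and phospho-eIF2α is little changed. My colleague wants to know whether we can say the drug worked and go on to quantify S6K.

I'll accept the REDD1 loss as confirmation that the drug worked and proceed with S6K.

I would distrust this marker if a synthetase had been depleted for days and someone were using a normal band to argue that translation was intact. Over that time, production and degradation can both adapt, and abundance can look ordinary despite a severe fall in synthesis. That situation calls for metabolic labeling and, if synthesis is down, inhibitor controls of the same depth and duration.

These are parental cells treated for 45 minutes. There has been no prolonged depletion to adapt to. When synthesis stops abruptly, a protein with a half-life of minutes disappears quickly, and that is what REDD1 has done. The flat phospho-eIF2α is no contradiction, because cycloheximide blocks elongation at the ribosome and does not need that phosphorylation to act.

The ordinary analysis will do.

1. I'll choose unsaturated exposures and check the protein stains for even loading and transfer.

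2. I'll subtract local background from each REDD1 band, normalize to the stain in that lane, and divide by the vehicle value from the same experiment.

3. I'll divide background-corrected phospho-S6K by total S6K for each sample and express that ratio relative to vehicle. Both bands will appear in the figure, so readers can see which one moved.

4. I'll plot the independent replicates individually and put the dose and treatment time in the legend.

5. I'll write that REDD1 was rapidly lost after cycloheximide addition, consistent with an acute translation block. I won't turn its intensity into a percentage of remaining synthesis, and our question doesn't require one.

This control needs no radiolabeling or extended titration. I can finish it today from the images we already have.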